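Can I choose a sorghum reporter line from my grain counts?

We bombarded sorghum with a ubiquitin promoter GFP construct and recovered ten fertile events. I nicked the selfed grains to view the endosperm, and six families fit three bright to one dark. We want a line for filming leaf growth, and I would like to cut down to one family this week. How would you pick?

Most people would keep the brightest 3:1 family and discard the rest. That could leave you with nothing to film, because an embryo can inherit the same insert as its glowing endosperm and stay dark, even with a constitutive promoter. In bombarded wheat this costs roughly one expected seedling in ten, and a few events lose them all. I would not assume the same rate for sorghum, so measure yours.

Halve about 40 unsorted grains per family, score the endosperms, and germinate the embryo halves in matching numbered wells. Classify each grain as bright in both tissues, endosperm only, seedling only, or neither. Divide the number bright in both by the number with bright endosperm, and favour families where that fraction is near one. With no failures among n bright grains, the true failure rate could still reach about 3/n at 95% confidence.

Then select individual plants by leaf fluorescence. Keep two or three good events until you have seen their offspring glow too.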